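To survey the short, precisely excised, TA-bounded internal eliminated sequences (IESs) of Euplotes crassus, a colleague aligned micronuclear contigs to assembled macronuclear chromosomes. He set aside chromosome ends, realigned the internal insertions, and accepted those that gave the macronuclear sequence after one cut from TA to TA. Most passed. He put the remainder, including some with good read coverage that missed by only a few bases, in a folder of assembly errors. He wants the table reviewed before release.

The well-covered insertions that miss by a few bases deserve attention. Two IESs around a very short retained spacer behave this way. The aligner merges them, and one cut between the outer TAs takes away the spacer and a TA that the cell keeps. Both elements then land in the error folder. The table needs these steps before release.

1. Keep the accepted calls, and recheck the failures under every equivalent gap placement.
2. Map micronuclear reads to the macronuclear assembly and find internal positions with excess alignment ends. Do not demand TA, so that its frequency can serve as a quality check. Nearly all sites should have it.
3. Compare these positions with the table. For each unmatched one, recover the failed insertion or assemble the local reads.
4. Test these sites and the other failures as pairs, which is the essential change. Find two nearby TAs at the macronuclear junction, then find them with the same spacer inside the micronuclear segment. Try spacers from one base up to the shortest spacing the aligner resolves reliably.
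5. Enter two IESs when both parts are TA-bounded, both reach the minimum length among his confident Euplotes calls, and removing both gives the exact macronuclear sequence. Counting one TA each, their lengths must add up to the net insertion. Mark sites with several solutions.
6. Check reads across the spacer and outer junctions, because short motifs recur by chance in AT-rich DNA. The procedure lacks a benchmark, so also amplify and sequence some discordant sites from a separate extraction.

He can estimate sensitivity from previously cloned IESs, although a small set may include no pairs. Nested elements need separate scoring, using excision intermediates or a line retaining the outer element, because they leave no junction of their own. Imprecisely eliminated DNA falls outside this analysis.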